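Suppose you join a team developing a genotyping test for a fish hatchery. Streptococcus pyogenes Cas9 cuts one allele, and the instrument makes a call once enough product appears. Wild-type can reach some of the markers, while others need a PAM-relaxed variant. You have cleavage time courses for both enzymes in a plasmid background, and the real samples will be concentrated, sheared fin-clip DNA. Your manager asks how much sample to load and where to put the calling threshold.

Most people would match the DNA masses and predict the signal from the plasmid rates, but that can greatly overestimate the product. Sheared genomic DNA can be a much stronger inhibitor. Around 0.6 mg/mL, wild-type's fast phase may be only slightly slower than in plasmid, yet account for just a fifth or so of the target. Your relaxed variant may never leave baseline. You would call an allele absent when it is there.

So what do you do? Begin by reacting equal molar amounts of enzyme and target. The endpoint tells you the active fraction, which may be half or less.

Now comes the step that matters most. Give plasmid and fin DNA their own titrations, say 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Compare enzymes only at a dose where both make product you can measure.

In every tube, combine target and background before adding the ribonucleoprotein. Take your first samples within seconds and your last at about two hours, because a low plateau can arrive early. If nothing happens, dilute the background before you try more time.

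Then fit Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)). Here Y is the share of all the target that has been cut. Drop the second term if it is poorly determined. Let the amplitudes vary, and report them, because your instrument responds to the amount of product. Dividing by the final value throws that information away. For a flat curve, state your detection limit.

Confirm the pattern with a different guide, and do a gel shift using catalytically inactive enzyme. If background reduces target occupancy, that supports trapping of the enzyme.

Only now should you pick a loading and set the threshold from the yields it gives. The sizes I quoted rest on one plasmid and commercial salmon sperm DNA, and the cause is unknown, so trust your own fin DNA curves over them.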